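A toxicologist naturally assumes that the more a fibre inflames a mouse's lung, the more immune cells will wash out. Yet long mineral fibres can give modest counts amid severe damage, possibly because congested regions release few cells. The collection may miss precisely the places that matter.

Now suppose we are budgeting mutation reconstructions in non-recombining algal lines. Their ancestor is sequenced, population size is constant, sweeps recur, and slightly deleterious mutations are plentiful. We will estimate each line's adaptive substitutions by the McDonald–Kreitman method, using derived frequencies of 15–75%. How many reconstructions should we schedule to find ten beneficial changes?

Before doing that sum, notice that we too collect from only some places. When the places skipped differ from the rest, the sample gives a false picture. Our unwashed region lies above 75%, where sweeps push deleterious passengers on their way to fixation. Miss them, and we tend to credit fixed passengers as beneficial, expect too many successes and schedule too few reconstructions.

The toxicologist needs tissue sections, but our missing evidence is already sequenced. Compare the non-synonymous to synonymous ratio below 15% with that at 15–75%, bootstrapping whole sequences. A clear excess among rare variants, given sweeps, points to hitchhiking, so use everything unfixed from 15% up. Keep 15–75% if clonal interference dominates, and consider asymptotic extrapolation if background selection does. Only then divide ten by the estimated adaptive fraction, and allow spare capacity, because some bias may remain.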